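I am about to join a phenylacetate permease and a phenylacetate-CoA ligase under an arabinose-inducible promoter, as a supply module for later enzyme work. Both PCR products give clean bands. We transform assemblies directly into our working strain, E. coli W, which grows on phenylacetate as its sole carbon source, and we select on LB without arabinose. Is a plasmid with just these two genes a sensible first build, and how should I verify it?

Yes, build the two-gene plasmid as planned. A transporter paired with a CoA ligase can be hard to clone when the host has no use for the resulting thioester. In that case, basal expression and traces of acid in rich medium may gradually lock away the cell's CoA, and a consuming enzyme belongs in the same construct.

Your strain, however, grows on phenylacetate. E. coli does that by making phenylacetyl-CoA and degrading it through the paa pathway, which the thioester itself induces. The cells receiving your assembly therefore already have a way to return that CoA to circulation, and an extra consuming gene is unnecessary.

Assemble the two inserts with the backbone, transform, and plate on selective LB alongside a backbone-only control. Screen a handful of colonies by PCR across the junctions, and send two or three positives for whole-plasmid sequencing. Then confirm ligase activity in extracts of induced cells and measure uptake in whole cells. Use an empty-vector strain as the baseline for both assays, because the host has its own permease and ligase.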